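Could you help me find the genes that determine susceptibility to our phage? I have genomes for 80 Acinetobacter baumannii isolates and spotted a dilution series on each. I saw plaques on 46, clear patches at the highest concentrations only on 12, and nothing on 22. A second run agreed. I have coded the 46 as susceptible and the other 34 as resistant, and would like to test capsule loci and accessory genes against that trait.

Settle the 34 resistant labels first. A. baumannii can support phage replication in broth while showing only clearing, or nothing, on agar. Your second run shares that bias, so you risk mapping plaque formation instead of infection.

1. Accept the 46 plaque-positive isolates as hosts. Choose one with easily counted plaques as your indicator.
2. Dilute overnight cultures of the other 34 isolates 1:100 into 6 ml LB, in triplicate. Add phage to about 10^4 PFU/ml and shake at 37°C.
3. Run a known host with phage, phage in sterile LB to measure carryover, and each isolate alone to expose prophages or inhibitors that affect the indicator.
4. Grow for three days, transferring 1:100 into fresh LB daily. Sample before each transfer and at the end.
5. Filter out the bacteria and titre on the indicator. This choice is essential, because the test isolate's own lawn would hide the progeny again.
6. Compare titres with P0/100^k, the most that can remain from starting titre P0 after k transfers without replication. Two transfers leave about 1 PFU/ml, while a 5 µl spot detects 200 PFU/ml.
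7. Score "replicates in liquid" if phage stays detectable and well above carryover, with clean controls. Score "no infection detected" if it vanishes while thriving on the known host. Repeat late or single-replicate positives from the original stock, since they may be mutants.

Do not substitute OD600 curves, because a phage can multiply without slowing the culture.

Then run the association, allowing for population structure, with replication in either assay as the trait. Keep lawn and liquid results in separate columns, and analyse plaque formation as a second trait. There is too little evidence to predict how many labels will change, so report the fraction you find. Capsule production differs between agar and broth, but it is not a proven explanation for disagreements.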